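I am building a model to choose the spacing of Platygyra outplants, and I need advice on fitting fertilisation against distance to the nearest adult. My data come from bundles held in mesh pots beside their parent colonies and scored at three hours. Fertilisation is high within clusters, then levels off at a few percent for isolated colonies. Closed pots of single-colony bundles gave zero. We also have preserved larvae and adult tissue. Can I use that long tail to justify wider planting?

Establish who fathered the larvae in the tail before choosing a spacing. Platygyra can self, and eggs from bundles meet their parent's sperm at every distance. That could produce the whole plateau, leading your model to recommend gaps across which colonies never mate.

The closed pots cannot exclude this. Colonies may differ in self-compatibility, and selfing may start after a three-hour count. The timing is poorly documented, so add a six-hour count next season.

Genotype the larvae and adults at several hundred filtered SNPs, giving priority to isolated mothers. Run parentage with selfing, typing errors and unknown fathers permitted, and confirm that larvae called outcrossed have non-maternal alleles. For each pot, multiply fertilisation by the outcrossed share of its larvae, then fit distance against those values.

Where none of n larvae is outcrossed, run the model with shares from zero to about 3/n, the 95% upper limit, which is optimistic with few mothers. High rates in dense, synchronous clusters are less suspect, so base provisional spacing on those.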